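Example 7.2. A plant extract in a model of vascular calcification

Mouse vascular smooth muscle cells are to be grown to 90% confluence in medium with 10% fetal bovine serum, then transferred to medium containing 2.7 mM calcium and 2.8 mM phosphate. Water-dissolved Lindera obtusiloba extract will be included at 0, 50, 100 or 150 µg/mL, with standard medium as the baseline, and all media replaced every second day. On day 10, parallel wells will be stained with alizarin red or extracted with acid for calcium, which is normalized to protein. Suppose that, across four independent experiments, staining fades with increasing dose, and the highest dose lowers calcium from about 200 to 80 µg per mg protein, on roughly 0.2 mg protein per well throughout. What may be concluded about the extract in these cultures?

These assays were built for mineralized cell layers, and they assume that the additive neither distorts the readouts nor removes much calcium from the medium. A coloured, polyphenol-containing extract deserves a check on both counts.

Plant pigments could alter alizarin staining, and retained polyphenols could inflate a protein assay. However, you have a separate acid-extracted calcium measurement agreeing with the stain, and protein stays near 0.2 mg per well. Calcium therefore falls from about 40 to 16 µg per well, which cannot be a normalization effect. Steady protein also argues against major cell loss, unless interference happened to offset it at every dose.

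The extract might also bind calcium. As a rough upper estimate, if all 150 µg/mL were a ligand of 300 g/mol binding one calcium ion, it would hold 0.5 mM out of 2.7 mM. That could matter in a supersaturated medium, but only part of a crude extract will bind calcium, and most polyphenols do so weakly at this pH. With the medium renewed every two days, simple depletion is unlikely to explain a 60% fall. Smaller amounts could inhibit crystal growth directly, but that would still be real inhibition of deposition.

You can conclude that the extract reduces calcium deposition in these cultures in a dose-dependent manner, by about 60% at 150 µg/mL, without evident loss of cell mass. Whether it acts on the cells or on mineral formation itself remains open, and a cell-free precipitation test would help if you want to claim a mechanism.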